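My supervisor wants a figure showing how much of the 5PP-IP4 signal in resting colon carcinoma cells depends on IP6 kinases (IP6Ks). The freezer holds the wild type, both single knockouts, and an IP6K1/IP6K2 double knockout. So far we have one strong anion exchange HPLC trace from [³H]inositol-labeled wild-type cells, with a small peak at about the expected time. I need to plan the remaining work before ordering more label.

These traces arise because tritium spreads through the inositol phosphates, and the counter adds together whatever leaves the column together. IP6Ks make 5PP-IP4 from I(1,3,4,5,6)P5, but another species seems to share its position. Crediting the entire peak to 5PP-IP4 would overstate it. Writing it off would also be wrong, since most of it can depend on IP6Ks without any treatment.

First I will confirm that IP6K3, IP7 and IP8 are undetectable in the double knockout. The single knockouts retain kinase activity and cannot supply my background.

I will label wild type and double knockout side by side for about five days in inositol-free medium with dialyzed serum, extract with cold 1 M perchloric acid, and keep the lipids for counting.

I need two standards made with recombinant IP6K1. Labeled I(1,3,4,5,6)P5 with an ATP-regenerating system gives 5PP-IP4, and labeled IP6 with ADP gives I(2,3,4,5,6)P5.

Above all, my fractions must be small enough to integrate those positions separately. The earlier peak, I(2,3,4,5,6)P5 or its inseparable enantiomer I(1,2,4,5,6)P5, should rise in the knockout, while the later should drop sharply without vanishing. Pooling would conceal the loss.

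In at least three experiments, I will divide each peak by its lipid counts, then by the matching wild-type value. Calling the knockout ratio at the 5PP-IP4 position R, my dependent share is 1 − R. That will be too low if the contaminant increases. I will report the remnant as unidentified, since it does not by itself show surviving IP6K activity.

As a check, I will give cells 10 mM sodium fluoride for one hour and run extracts on polyacrylamide gels. Wild type should accumulate 5-IP7, IP8 and probable 5PP-IP4, and the knockout only slower-migrating 1-IP7, made by PPIP5K. DIPP digestion could test the remnant for a pyrophosphate.

These expectations rest on narrow evidence, so I must measure R with our cells and gradient.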